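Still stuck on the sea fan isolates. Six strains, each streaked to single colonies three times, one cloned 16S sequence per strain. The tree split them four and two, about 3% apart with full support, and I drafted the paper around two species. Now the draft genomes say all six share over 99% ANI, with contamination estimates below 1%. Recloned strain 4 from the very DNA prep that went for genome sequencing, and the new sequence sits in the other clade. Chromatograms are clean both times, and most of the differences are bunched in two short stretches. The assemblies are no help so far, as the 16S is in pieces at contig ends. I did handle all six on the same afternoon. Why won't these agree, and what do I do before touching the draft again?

Your strains are almost certainly one species carrying two different versions of the 16S gene. Each clone captured one operon, so the four and two split reflects which copy you happened to pick. Strain 4 giving both types, differences bunched in short stretches, and assemblies breaking at the 16S all fit. A mix-up that afternoon is much less likely, and swapping tubes could not explain all six genomes exceeding 99% ANI.

You can test this today. Map each strain's raw reads to one cloned sequence, allowing enough mismatches to retain both types, and inspect the two stretches. Alternatively, count exact matches to a 25 to 30 base diagnostic segment of each variant, searching both strands. Expect both types in most or all strains, at ratios reflecting whole operon counts. Estimate the total copy number from 16S depth relative to single-copy genes. If one type is absent or only a trace in strain 4, suspect a stray clone or PCR carryover and repeat from a fresh colony.

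For publication, close one genome, ideally strain 4 or your intended type strain, with long reads to place both variants in one genome. Redo the 16S tree with one copy type, normally the one best represented among the references. Sort those by the two stretches as well, since relatives may also carry divergent copies, as the coral associate Endozoicomonas can. Trust only clades shared by likelihood, parsimony and Bayesian trees, which can disagree even after sorting.

Then rewrite around one species, reporting the 16S heterogeneity. Before calling it new, compare it with the nearest type strains, using the usual boundaries of 95 to 96% ANI and 70% digital DNA hybridization.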